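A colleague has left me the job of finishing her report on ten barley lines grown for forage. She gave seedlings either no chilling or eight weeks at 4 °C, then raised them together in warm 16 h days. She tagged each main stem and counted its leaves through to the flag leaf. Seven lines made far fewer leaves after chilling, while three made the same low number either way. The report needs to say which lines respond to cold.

Can I take those three unchanged counts at face value? I could not if this were timothy, where cold can bring heading far forward with hardly any change in leaf number, and where even a plant that never flowers may have few leaves. These plants are barley, though, and growing them for forage does not alter their development. In this cereal, the main shoot keeps initiating leaves until its apex turns reproductive. A line waiting for cold therefore accumulates extra leaves, and a low count through to the flag leaf means an early transition.

I will do the ordinary analysis. For each line, I will subtract the chilled mean from the unchilled mean and put a confidence interval on that difference, using the variation among replicates. The seven with clear reductions go down as responsive to vernalization. The three with equally low counts go down as showing no detectable response under warm 16 h conditions. Her measurements answer the question, so I can write the report today.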